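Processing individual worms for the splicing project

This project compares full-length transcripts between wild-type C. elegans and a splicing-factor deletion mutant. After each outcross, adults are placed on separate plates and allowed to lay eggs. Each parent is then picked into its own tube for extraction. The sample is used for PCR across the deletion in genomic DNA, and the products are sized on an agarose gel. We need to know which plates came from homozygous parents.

Use ordinary detergent and proteinase K lysis. That incubation is a problem when intact RNA is wanted, because it can fragment RNA without lowering yield, and such samples should be bead-milled without predigestion. Here the template is genomic DNA, so the condition of the RNA has no bearing on the answer.

1. Prepare lysis buffer containing 50 mM KCl, 10 mM Tris at pH 8.3, 2.5 mM magnesium chloride, 0.45% NP-40 and 0.45% Tween 20. Add proteinase K to 0.1 mg/mL just before use so that it is fully active.
2. Pick each parent into 10 µL of buffer in a tube labeled to match its plate. Check under the microscope, because a missed transfer gives a blank lane.
3. Freeze at −80°C for at least 10 minutes to help crack the cuticle.
4. Incubate at 60°C for 60 minutes. This digests the animal and releases its DNA.
5. Heat at 95°C for 15 minutes, because active proteinase K would destroy the polymerase.
6. Add 1–2 µL of lysate to a 25 µL PCR with primers flanking the deletion. Crude lysate is an adequate template, so no column is needed.
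7. Include wild-type, homozygous mutant, heterozygous and no-template controls. These show that both alleles can be detected together and reveal contamination.
8. Run the gel and keep plates whose parent gave only the deletion band. Confirm them with a primer inside the deleted region, since the shorter product can outcompete the longer one in a heterozygote.

The lysates need neither milling nor an RNA integrity check. Store them frozen in case a reaction has to be repeated.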